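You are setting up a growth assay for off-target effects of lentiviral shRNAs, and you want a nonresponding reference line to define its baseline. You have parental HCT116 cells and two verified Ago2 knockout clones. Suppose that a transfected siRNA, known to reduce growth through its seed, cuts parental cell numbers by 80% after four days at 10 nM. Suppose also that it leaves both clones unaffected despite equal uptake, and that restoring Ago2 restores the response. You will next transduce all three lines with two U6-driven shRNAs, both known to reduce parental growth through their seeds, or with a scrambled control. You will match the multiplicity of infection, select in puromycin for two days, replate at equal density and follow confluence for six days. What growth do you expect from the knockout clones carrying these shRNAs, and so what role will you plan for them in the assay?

The siRNA result is convincing on its own terms. Equal uptake excludes a delivery failure, two clones make a clonal oddity unlikely, and the rescue ties the response to Ago2. What it establishes, however, is that one duplex at one dose needs Ago2 to reduce cell numbers within four days. For a nonresponding reference, I need the clones to be incapable of seed-mediated growth inhibition more generally.

Does normal growth show that? Ago2 is distinctive for slicing extensively paired targets, but seed-mediated repression needs no slicing. Ago1 and Ago3 can also load guides and recruit the machinery that represses and degrades transcripts, and my clones retain those genes. Removing Ago2 may simply have lowered silencing capacity enough that a single pulse of siRNA, diluted at each division, never repressed its targets sufficiently to slow growth. That particular duplex might also load preferentially into Ago2. Either way, I would count normal cell numbers with the pathway still working.

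The shRNAs will be transcribed continuously from a strong promoter, through two days of selection and six of observation. Conventional hairpins are processed by Dicer, so their guides can be made without Ago2 and keep loading the remaining Argonautes. Matching the infection and replating equally will remove differences in delivery and starting density, while the scrambled control will account for the general burden of virus and puromycin. None of these steps prevents that loading.

If the clones respond and I have defined them as the baseline, I will subtract real seed toxicity from every measurement. A hairpin that slowed parental and knockout cells equally would be scored as harmless, which is the very error the assay exists to prevent.

I expect both shRNAs to slow the knockout clones, possibly later or less severely than the parent, although results differ between labs on whether expressed shRNAs keep their seed effects without Ago2. I am moderately confident of the direction and unsure of the size. I will run the clones as experimental lines that test Ago2 dependence, and use each line's own scrambled control as its baseline.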